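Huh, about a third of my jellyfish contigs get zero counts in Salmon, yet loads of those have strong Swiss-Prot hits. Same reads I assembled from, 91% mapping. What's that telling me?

Most likely your assembly is redundant. Assemblers produce several versions of a transcript (isoforms, alleles and overlapping fragments), and when one explains the shared reads best, Salmon can give it all of them and leave the others at zero. Those still encode real proteins, hence the Swiss-Prot hits. With 91% mapping, your reads are well represented.

The quickest check is to sum counts by gene or cluster and see whether the zero contigs have an expressed sibling. Without gene groupings, BLAST a hundred of them against the contigs that have counts. Matches above roughly 95% identity over most of their length would settle it.

If many have no such partner, check whether you're looking at one library from a pooled assembly, since transcripts specific to another stage, tissue or animal will be zero there. Recount using only contigs that are zero in every library. For any still unexplained, align the reads to just those contigs with Bowtie2 and look at a few in IGV. Very short contigs, or ones with broken pairing, suggest fragments or misassemblies that Salmon couldn't place pairs on. Also make sure you're reading NumReads, as rounded TPMs can make low expression look like none.

For differential expression, import with tximport and a transcript to gene map, then filter low counts at gene level, which makes most of this disappear. Trinity's gene map will do if you have one, while Corset is useful when related contigs are scattered across gene IDs. For a leaner reference, run cd-hit-est at 0.95 to 0.98 identity, bearing in mind that the lower end can merge recent paralogues, such as toxin genes. EvidentialGene is the better choice if you merged several assemblies.

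Keep the original FASTA, and rerun Salmon and BUSCO after any thinning. Duplication should fall while completeness and mapping stay within a couple of points of where they started.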